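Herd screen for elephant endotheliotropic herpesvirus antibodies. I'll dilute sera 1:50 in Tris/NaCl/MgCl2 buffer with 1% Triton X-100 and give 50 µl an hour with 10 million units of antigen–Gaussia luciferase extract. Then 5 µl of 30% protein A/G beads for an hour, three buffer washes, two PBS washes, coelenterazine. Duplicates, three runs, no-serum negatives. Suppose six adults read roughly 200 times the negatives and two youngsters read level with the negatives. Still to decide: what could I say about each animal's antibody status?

My first question is what serum does besides supplying antibody. It could carry fusion protein onto the beads or plastic through aggregates or sticky proteins, which a no-serum negative would miss. But that would have to raise background about 200-fold, through 1% Triton and five washes, while the youngsters' sera at the same dilution add nothing. Adults may have somewhat more IgG, but hardly enough to explain that gap. Antibodies to luciferase itself in all six also seem unlikely.

Next I wonder whether the beads could hide a positive, since they bind irrelevant IgG too. Each well contains 1 µl of serum, or roughly 10 to 20 µg of IgG, and 1.5 µl of settled resin typically holds a few tens of micrograms. Modest competition might trim the signal but would not erase it, and the adults show that protein A/G captures elephant antibody.

Could the liquids spoil the readout? Tris, salt and magnesium are mild, and Triton generally preserves antibody binding. Detergent can alter Gaussia light output, and serum albumin can make coelenterazine glow, but the washes remove most of both, while PBS supplies the chloride that favours Gaussia activity. Its flash fades quickly, though ordinary differences in reading time would not split the animals 200-fold by age.

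I would call the six adults seropositive, consistent with past infection and probably latent carriage, and the two youngsters seronegative for this antigen at this dilution. The adults' results do not show active shedding or when infection occurred, and they identify the virus type only if the antigen is type-specific. The youngsters have no detectable maternal or self-made antibody to it, so I would treat them as probably uninfected and vulnerable to primary infection, with blood PCR needed to detect an infection too recent for seroconversion.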